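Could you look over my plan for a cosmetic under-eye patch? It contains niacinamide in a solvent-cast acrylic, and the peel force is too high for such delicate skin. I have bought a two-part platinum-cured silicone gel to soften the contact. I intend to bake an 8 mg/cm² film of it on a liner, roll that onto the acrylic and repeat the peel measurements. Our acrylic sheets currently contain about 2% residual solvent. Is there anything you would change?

Yes, cure the silicone directly on the acrylic, because a transferred film can separate and stay under the eye. First dry your matrix to below 1% solvent, and raise the silicone to 15–20 mg/cm². Both changes help it cure fully, and even 10 mg/cm² is marginal. Mix the parts 1:1, degas, spread promptly and heat at 80 °C for 20 minutes.

Support for this comes from one adhesive pair with another active ingredient, so start small. Peel samples from a test surface, look for smears or residue, and check niacinamide content and release.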